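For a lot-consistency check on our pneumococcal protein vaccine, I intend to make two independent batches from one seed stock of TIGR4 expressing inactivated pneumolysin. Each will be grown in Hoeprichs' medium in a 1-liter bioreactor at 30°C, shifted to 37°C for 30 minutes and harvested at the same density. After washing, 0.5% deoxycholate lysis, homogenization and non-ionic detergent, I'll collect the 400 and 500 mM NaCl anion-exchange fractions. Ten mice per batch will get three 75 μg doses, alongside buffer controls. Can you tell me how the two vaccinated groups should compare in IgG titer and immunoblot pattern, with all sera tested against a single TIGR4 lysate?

If this comparison misled you despite clean buffer controls, the likeliest reason would be that the assays hid a real batch difference. Three 75 μg doses may push responses towards a plateau, and total IgG against lysate is dominated by the most immunogenic proteins. A twofold change in a minor antigen could easily pass unnoticed. That limits how finely you can claim equivalence, but gives no reason to expect the groups to diverge.

Working further back, the batches could differ in heat-shock induction or in which proteins enter the salt fractions. That would need to be enough to add or remove major antigens, which is unlikely with the same seed, medium, temperature shift, harvest density and purification. Using one test lysate also removes variation on the detection side.

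You should see high, comparable IgG titers in both vaccinated groups, with geometric means probably within roughly twofold and far above buffer controls. The blots should share the same dominant bands, with some mouse-to-mouse variation in intensity and faint bands. That would support consistent immunogenicity at this dose, and a side-by-side protein gel of the batches would check their composition directly.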